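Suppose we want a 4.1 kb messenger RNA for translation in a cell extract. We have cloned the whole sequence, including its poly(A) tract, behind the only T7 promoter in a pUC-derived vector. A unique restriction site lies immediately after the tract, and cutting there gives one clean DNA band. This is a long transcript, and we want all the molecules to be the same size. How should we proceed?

Purify the cut plasmid and use it for ordinary run-off transcription. Begin with a small reaction, remove the template with DNase, and run the product beside an RNA ladder on a denaturing gel. If you see one sharp band near 4.1 kb, make the full batch.

You may remember that pUC vectors can cause trouble with long transcripts. That happens when someone gains length by letting T7 polymerase continue through the backbone and across the replication origin. Roughly half the polymerases can stop there, and the remedy is more insert DNA or a different template.

Now trace the path on our map. The polymerase starts at the promoter, copies the insert, and falls off at the cut just after the poly(A) tract. All 4.1 kb comes from the sequence we cloned. The origin is still on the same DNA molecule, but it lies outside the transcribed stretch and cannot shorten this RNA. We have no reason to remove the backbone or rebuild anything, and the distance from start to cut predicts our product.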